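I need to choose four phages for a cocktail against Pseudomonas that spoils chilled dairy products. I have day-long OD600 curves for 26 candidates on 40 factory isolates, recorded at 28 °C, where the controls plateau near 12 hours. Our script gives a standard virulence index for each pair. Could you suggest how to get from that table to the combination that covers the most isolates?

Rebuild the table before choosing combinations. The standard index ignores everything after the control enters stationary phase, yet certain phages only start clearing cultures then. Your best partner phage could be sitting in that table as a row of zeros, and no selection algorithm would recover it.

Return to the raw readings and integrate each curve over the first 24 hours after infection. Mark an isolate as covered when its infected area is less than 80% of its own control area, after checking that ordinary control variation cannot produce that difference.

Take the phage covering the most isolates, then repeatedly add whichever covers the most remaining ones until you have four. List the time each cumulative area first falls below 80% of the control's, but keep slow phages that fill gaps. Sequence the shortlist early, and replace any temperate members.

Verify the hits by dilution plating. Then test the actual mixture in chilled product, because coverage by individual phages in warm broth does not establish how the cocktail will perform there.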